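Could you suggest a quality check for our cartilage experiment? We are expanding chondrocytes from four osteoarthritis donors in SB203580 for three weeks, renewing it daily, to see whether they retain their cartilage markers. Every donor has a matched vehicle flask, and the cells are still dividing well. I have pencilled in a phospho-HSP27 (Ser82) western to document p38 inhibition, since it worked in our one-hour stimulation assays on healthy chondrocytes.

Make total MK2 your main blot. Success in a short assay on healthy cells does not validate phospho-HSP27 in diseased cells dosed for weeks. MK2 is phosphorylated by p38 itself, whereas HSP27 receives phosphate from MK2 and from other kinases. In Rothmund–Thomson fibroblasts, for example, Ser82 can stay fully phosphorylated relative to vehicle despite effective inhibition. That observation has a narrow basis, and only a direct check will tell you about chondrocytes.

Lyse both flasks from each donor now, while they are cycling, and use a gel that separates proteins well around 45–50 kDa. Vehicle samples should give a pair of MK2 bands, or the assay is inconclusive. A donor passes when the drug eliminates the higher, activated band while sparing the lower. On the first run, treat an aliquot of vehicle lysate with phosphatase, which should collapse a phosphorylation shift but leave an isoform in place.

Add phosphorylated and total HSP27 if material permits, and adopt that readout only for donors in whom it mirrors MK2. Where it persists after the MK2 shift is lost, record p38 as inhibited and keep your concentration.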